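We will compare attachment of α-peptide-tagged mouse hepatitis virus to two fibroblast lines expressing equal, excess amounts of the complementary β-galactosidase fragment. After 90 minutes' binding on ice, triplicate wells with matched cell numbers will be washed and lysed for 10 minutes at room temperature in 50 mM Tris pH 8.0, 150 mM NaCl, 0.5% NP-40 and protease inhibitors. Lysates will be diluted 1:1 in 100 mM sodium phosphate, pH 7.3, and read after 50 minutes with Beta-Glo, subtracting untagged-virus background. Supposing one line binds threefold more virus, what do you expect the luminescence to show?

Let's imagine we get the wrong ratio despite matched cells, tight triplicates and a low untagged background. What could those controls miss? They don't show that each bound virion yields the same amount of active enzyme, so we work back to lysis and complementation.

On ice, the virus attaches but essentially doesn't fuse, so the tag and its partner first meet in the lysate. If the tag is inside the virion and the envelope survived, we'd see almost nothing. But 0.5% NP-40 readily dissolves both viral envelopes and plasma membranes, and it is mild enough to preserve β-galactosidase activity. Some tags might remain inaccessible, but we're using the same virus on both lines, so that fraction should cancel.

Could the mixture then suppress complementation? After dilution we have 0.25% detergent, moderate salt and a near-neutral pH, before adding the detection reagent, and those conditions suit the enzyme. Assembly needn't finish in 50 minutes, either. With equal, excess acceptor, about the same fraction of tag complements in each lysate over the same time. Although the active enzyme is a tetramer, the acceptor already carries most of the structure, and we'd expect an approximately proportional response over a modest range. To erase a threefold difference, one fibroblast lysate would have to be three times less efficient, and nothing here suggests that.

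Finally, could we flatten the ratio by exhausting substrate or saturating the detector? That takes a lot of enzyme, and we only have what the bound virions can activate, with no amplification by replication. It's unlikely, and a short dilution series of virus in cell lysate would show it.

So we expect about threefold higher background-subtracted luminescence from the line that binds threefold more virus. Because lysis bypasses entry, that ratio reports attachment, regardless of how well either line supports fusion.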